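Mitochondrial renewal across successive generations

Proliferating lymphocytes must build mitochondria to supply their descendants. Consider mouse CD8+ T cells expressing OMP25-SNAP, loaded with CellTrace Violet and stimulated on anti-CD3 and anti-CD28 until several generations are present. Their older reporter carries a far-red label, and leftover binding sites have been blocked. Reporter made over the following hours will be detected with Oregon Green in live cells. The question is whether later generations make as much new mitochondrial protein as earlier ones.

The decisive choice is to take the first measurement before any warm dye washout. General SNAP protocols allow about half an hour at 37°C for free substrate to escape, but activated T cells continue to deliver mitochondrial protein to lysosomes throughout that time. Almost every cell starts out green. Some fade within the first hour and form a separate dim population by roughly the second. Because fading is quickest where old label is scarce, a generation rich in such cells would seem to synthesize too little. A shared schedule does nothing to remove this bias.

Begin by incubating the cells with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, with tag-negative and freshly blocked cells alongside. Wash two or three times in chilled buffer, using five-minute spins at 4°C. Place a sample on ice and record it without delay, keeping any necessary staining brief and cold.

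This sample must be clearly brighter than both controls. Poor separation calls for additional washes or a lower dye concentration. As a last resort, use the briefest warm rest that clears background, and establish that the subsets retain label similarly.

Directly after labeling, divide the remaining cells between 20 nM bafilomycin A and vehicle. Return them to 37°C and sample at 30, 60 and 120 minutes. An aliquot exposed to 1 µM CCCP for two hours serves as a positive control for loss.

Split each generation by far-red intensity and calculate:

S(t) = subset median − tag-negative median at the same time

Retention = S(t)/S(0)

Use S(0) to compare synthesis, recognizing that it also reflects turnover before the reading. A dim peak that is initially absent, develops in vehicle and is smaller with bafilomycin signifies clearance. The inhibitor need not abolish it.

These measurements give no general half-life and do not distinguish degradation from acid quenching. The chilling and subtraction are sensible but unoptimized precautions, and the evidence covers only this reporter and cell type. Check signal stability over time before applying the procedure elsewhere.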